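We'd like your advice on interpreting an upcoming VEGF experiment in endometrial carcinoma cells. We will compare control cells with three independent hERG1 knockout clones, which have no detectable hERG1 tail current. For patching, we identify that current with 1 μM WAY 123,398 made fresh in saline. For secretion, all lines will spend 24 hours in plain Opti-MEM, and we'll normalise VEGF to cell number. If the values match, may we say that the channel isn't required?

A hasty verdict of "inconclusive because block wasn't verified in medium" would throw away a usable answer. That objection applies when a drug is responsible for suppressing the current during culture. WAY at 1 μM, for example, blocks far less after a short spell in warm Opti-MEM than it does in saline, so secretion can look unaffected while current still flows.

Your secretion wells contain no drug. The current is absent through knockout, and it stays absent throughout the collection. Your only use of WAY is fresh in saline, where that dose blocks about 90%. Neither incubated-drug recordings nor a higher dose would add anything.

Seed the lines at matched densities, repeat the collection in independent cultures, and compare VEGF per cell. Show each clone separately, and give the difference from control with a confidence interval. If the clones agree and the interval excludes a decrease large enough to matter, conclude that hERG1 is not required for VEGF secretion by these cells under these conditions.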